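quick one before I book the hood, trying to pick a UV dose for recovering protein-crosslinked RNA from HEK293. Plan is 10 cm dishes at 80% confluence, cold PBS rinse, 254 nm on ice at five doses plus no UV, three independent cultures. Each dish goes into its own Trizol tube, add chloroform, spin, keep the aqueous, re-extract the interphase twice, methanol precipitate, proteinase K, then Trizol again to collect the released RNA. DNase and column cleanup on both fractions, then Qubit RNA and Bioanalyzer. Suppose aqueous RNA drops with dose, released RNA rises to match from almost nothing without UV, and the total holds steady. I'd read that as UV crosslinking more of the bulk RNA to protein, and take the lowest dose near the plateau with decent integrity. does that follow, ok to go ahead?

The RNA in each dish can end up in the aqueous phase, at the interphase or in something discarded, so I want to know whether anything besides protein crosslinking could produce this shift. Free RNA can be physically trapped at the interphase, but two re-extractions should wash most of it out. Trapping would also occur without UV, where you recover almost nothing. That same control argues against RNA that naturally partitions there contributing much.

Next I wonder about losses. RNA could leave in the washes, stay in a poorly dissolved methanol pellet, or return to the interphase after incomplete proteinase K digestion. If those losses grew with dose, they could create a false plateau. However, the summed yield would then fall, whereas in your scenario the released fraction gains what the aqueous fraction loses. Its return to the aqueous phase after protease also points to protein as the anchor, rather than links between RNA molecules.

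At the measurement, interphase DNA is an unlikely impostor after DNase, column cleanup and an RNA-selective dye. The columns may lose small RNAs, but both fractions get that cleanup. High doses could damage RNA, altering dye binding or freeing fragments from their attached protein, though the steady total argues against a large dye effect and the Bioanalyzer should reveal substantial breakage.

Finally, the mass you measure is mostly ribosomal RNA, and one crosslink can carry a whole long molecule into the interphase. The plateau therefore reflects saturation of bulk recovery, and individual short transcripts may lag behind. Since your claim concerns bulk RNA, that does not undermine it.

I am fairly confident that your reading follows if the results look as you describe, because the risk of an artefact reproducing that whole pattern is low. Book the hood, go ahead as planned, and take the lowest dose near the plateau that keeps decent integrity.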